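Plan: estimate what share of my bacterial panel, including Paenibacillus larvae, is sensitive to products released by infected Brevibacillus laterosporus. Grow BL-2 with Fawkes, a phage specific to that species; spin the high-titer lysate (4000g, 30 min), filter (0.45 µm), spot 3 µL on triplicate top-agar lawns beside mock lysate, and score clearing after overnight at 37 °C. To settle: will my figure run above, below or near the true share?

The first thing I'd ask is what your lysate contains that the mock doesn't. Besides released products, it contains Fawkes, which will pass a 0.45 µm filter, so the mock cannot cancel any clearing caused by infection. To inflate your share, though, Fawkes would have to attack panel members outside its host species. Paenibacillus is a relative, but it is a different genus, and you describe the phage as specific to B. laterosporus. Lysis from without also generally requires adsorption to a suitable surface. Direct killing of P. larvae is therefore unlikely, and the concern really applies only to any B. laterosporus strains in your panel.

The two preparations also differ in how many cells have broken open. If the mock comes from intact cells, it won't match the lysate's load of cell contents and lytic enzymes. Those are still products released by infected cells, so they belong in your count. The mismatch would matter if you claimed that infection induces a new compound, but your question doesn't require that. Uninfected B. laterosporus can make antimicrobials too, so record any clearing by the mock separately rather than automatically subtracting it.

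In the other direction, a 3 µL spot could miss weak activity. However, you are applying undiluted lysate directly to a young lawn, and the spin and filter should pass most soluble peptides and proteins. A sizeable undercount would require many strains to sit just below the threshold, and nothing here suggests that.

I expect your figure to run near the true share, with sensitivity defined at this lysate strength and these growth conditions. Score only lawns that have grown properly, and list any B. laterosporus strains separately. If a clearing looks doubtful, spot a dilution series: phage infection resolves into individual plaques, whereas product activity simply fades.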